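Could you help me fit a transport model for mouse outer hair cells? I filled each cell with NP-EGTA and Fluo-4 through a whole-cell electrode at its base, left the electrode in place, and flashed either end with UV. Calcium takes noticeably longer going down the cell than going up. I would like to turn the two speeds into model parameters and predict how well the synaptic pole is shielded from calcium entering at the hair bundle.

Your slow direction points toward the electrode. It continually supplies fresh NP-EGTA, a chelator, probably creating a sink that your model would mistake for natural shielding. Remeasure before fitting, even though you lose known concentrations.

Incubate with 20 µM each of NP-EGTA AM and Fluo-4 AM in DMEM with 250 µM sulfinpyrazone for 40 minutes at 37°C. Rinse three times in L-15 and immediately flash unpatched cells at either end. Take the slope of distance against half-rise time, comparing similar-sized responses within each batch. Give the model a directional term only if the difference persists.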